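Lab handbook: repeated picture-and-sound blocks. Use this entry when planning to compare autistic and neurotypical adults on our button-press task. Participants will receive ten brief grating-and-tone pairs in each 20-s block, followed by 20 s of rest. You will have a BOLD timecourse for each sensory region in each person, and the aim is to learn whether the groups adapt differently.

Most newcomers first compare the drop from peak to plateau. Yet a linear model with no adaptation gives unequal drops when undershoots differ, because each event's undershoot lowers the responses after it.

1. Convert to percent change from the mean at −4, −2 and 0 s, so that every window shares a pre-block reference.

2. Average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset) from block onset. Separate windows expose differences between these groups that a whole-block GLM misses.

3. Confirm the windows on pooled data, so that group differences do not steer your choice.

4. Compare groups in each window with confidence intervals, since a nonsignificant test does not establish similarity.

5. If offsets differ, first try the sustained comparison in offset-matched subgroups, to see whether the gap persists among people with similar dips. If it diminishes, check whether summed undershoot differences from widely spaced events predict it before naming a cause.

6. Report all three windows so that readers can judge the claim. Present adaptation as the likely reading only when transients are similar and the sustained gap appears with similar or matched offsets.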